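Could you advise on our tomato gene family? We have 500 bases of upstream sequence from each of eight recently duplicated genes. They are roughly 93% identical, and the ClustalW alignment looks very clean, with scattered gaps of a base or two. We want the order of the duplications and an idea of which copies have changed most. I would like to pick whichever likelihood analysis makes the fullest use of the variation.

Plan on a separate choice for each question.

For duplication order, treat gaps as missing. An indel model looks more informative, but ClustalW packs nonhomologous bases together even in clean-looking alignments, and the model then invents events to account for them. Expect its topological benefit to disappear or turn slightly negative.

For relative change among copies, fit the indel model as well. Its advantage on normalized branch score, where trees are scaled to a mean branch length of one, can survive alignment error. Confirm first that your gaps really are short, since it counts each gap position as an event.

These expectations come from a narrow range of simulations, so test them:

1. Simulate families on known trees, delete the gaps, and rerun your ClustalW command. Match your identity and gap content after realignment.
2. Analyze the true and realigned versions both ways.
3. Convert topology success rates to 100 × (indel − missing) / max(indel, missing), and bootstrap over trees. Compare branch scores separately.
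4. Choose from the realigned results, treating a few percent as weak guidance.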